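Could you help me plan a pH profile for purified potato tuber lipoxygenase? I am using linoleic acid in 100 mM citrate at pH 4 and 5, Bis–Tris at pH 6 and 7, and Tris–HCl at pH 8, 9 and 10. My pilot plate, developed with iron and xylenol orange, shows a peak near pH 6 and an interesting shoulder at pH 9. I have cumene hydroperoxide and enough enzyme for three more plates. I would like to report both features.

First find out whether the shoulder survives calibration in each buffer. Tris at pH 10 can give roughly double the FOX signal of Tris at pH 8 for identical hydroperoxide concentrations, however overwhelming the reagent's acid seems. A common curve would credit that extra color to your enzyme.

1. Prepare seven cumene hydroperoxide series with blanks, one per condition, from your actual 100 mM reaction buffers.
2. Make fresh reagent with 2.0 mM ferrous sulfate, 0.29 mM xylenol orange and 440 mM perchloric acid in 9:1 methanol/water.
3. Add 150 µL to 30 µL of each standard, timed sample and no-enzyme control. Read at 570 nm after 15 minutes at room temperature.
4. Fit seven separate lines, staying below about 90 µM.
5. Divide each control-subtracted absorbance by its own buffer's slope, then plot rate against pH.

Report the rates as cumene equivalents, since linoleic hydroperoxide gives about a fifth less color. Evidence for the buffer effect is limited to cumene hydroperoxide, so also test a known amount of your real product in each buffer if you can.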